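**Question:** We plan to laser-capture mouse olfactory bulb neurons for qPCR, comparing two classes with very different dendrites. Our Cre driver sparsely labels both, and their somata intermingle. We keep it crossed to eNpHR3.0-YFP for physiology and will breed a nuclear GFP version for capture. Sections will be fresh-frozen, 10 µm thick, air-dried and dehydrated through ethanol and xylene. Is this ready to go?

**Best answer:** You are replacing an informative label, presumably because you expect processing to erase it. Such expectations are often too gloomy, because a well-retained substance can outlast a treatment that kills the tissue around it. Pharmacologists might expect formalin to wash drugs out of pigmented rat eyes, for example, but brief fixation loses little of those tested, for unknown reasons.

Your candidate survivor is YFP attached to a pump that crosses the membrane several times. Abandon it and you will spend months breeding mice whose glowing nuclei cannot tell your two classes apart.

In dentate gyrus, eNpHR3.0-YFP outlines somata and dendrites after drying, ethanol and xylene, probably because it cannot leak out. I suspect the bulb will behave likewise, so test an existing animal before breeding. Use unfixed tissue, since fixation makes even unsuitable reporters look good. Dry sections for five minutes, dip them in 75%, 95% and 100% ethanol for 30 seconds each, and clear for a minute in xylene. If you can distinguish both classes at 40×, capture promptly.

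Soluble reporters vanish with that drying. Although tdTomato and EGFP can mark somata if tissue is embedded fresh and sections stay frozen until rapid dehydration, you need dendrites, so start with the fusion.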